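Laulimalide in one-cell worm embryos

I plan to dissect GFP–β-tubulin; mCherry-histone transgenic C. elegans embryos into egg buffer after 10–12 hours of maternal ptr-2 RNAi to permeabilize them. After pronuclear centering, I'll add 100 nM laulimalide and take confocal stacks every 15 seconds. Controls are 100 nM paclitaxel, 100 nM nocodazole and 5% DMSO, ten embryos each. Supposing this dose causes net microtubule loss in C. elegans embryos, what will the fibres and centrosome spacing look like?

Centrosome spacing depends on microtubules. Spindle fibres hold the poles apart, while astral fibres reach the cortex, where motors pull on them. Net polymer loss weakens both, even if the drug causing it is better known as a stabilizer.

Could the tagged tubulin make the response peculiar to this strain? It would have to alter drug binding or dynamics enough to reverse the overall effect. GFP–β-tubulin is normally a minority of the pool, so most binding sites are on native tubulin, and such embryos build functional spindles. The DMSO, paclitaxel and nocodazole groups also carry the same transgene, so any baseline effect is shared. The tag gives little reason to expect a different result.

The laulimalide embryos should therefore resemble the nocodazole group, although the severity may differ. Within minutes, fibres should become fewer, shorter and fainter, with fewer reaching the cortex and more GFP appearing as diffuse cytoplasmic signal. Tubulin may persist as compact foci at the centrosomes, without the dense, persistent fibres expected from stabilization. The centrosomes have already separated by the time you add the drug, so they should move closer together as the nuclear envelopes break down. Expect sparse asters and a short or collapsed spindle, with the centrosomes closer than in stage-matched DMSO controls and little anaphase separation if the loss is severe.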